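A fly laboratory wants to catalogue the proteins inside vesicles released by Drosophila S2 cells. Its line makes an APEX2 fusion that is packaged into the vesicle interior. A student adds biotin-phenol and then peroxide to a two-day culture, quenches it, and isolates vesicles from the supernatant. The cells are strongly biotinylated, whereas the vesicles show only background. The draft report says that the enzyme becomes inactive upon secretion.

Calling the enzyme inactive confuses a failed reaction with a failed protein. Consider how the signal arises.

APEX2 uses peroxide to turn biotin-phenol into short-lived radicals that tag proteins within roughly 20 nm. A released vesicle therefore depends on its own reaction, and bright cells cannot vouch for it. That reaction can fail in culture medium, possibly because vesicles are so dilute. Since quenching ends all tagging, later isolation merely gathers unlabelled material.

It follows that isolation must come first. Take off untreated medium, spin out cells and debris, ultrafilter to about a tenth of the volume, and precipitate with polymer. Give the intact, undisturbed pellet 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute. Stop and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis. Handle the cells separately.

Support for this order is qualitative and comes from human cells, so test it on S2 vesicles beside a peroxide-free pellet. A smear well above that background would indicate that the secreted enzyme works.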